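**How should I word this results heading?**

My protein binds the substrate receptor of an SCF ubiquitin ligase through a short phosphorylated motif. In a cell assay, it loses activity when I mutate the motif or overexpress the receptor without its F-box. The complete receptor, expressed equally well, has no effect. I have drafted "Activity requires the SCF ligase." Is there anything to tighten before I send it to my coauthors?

**Best answer**

Mutating a binding site and parking a fragment on it can both exclude every partner that uses it. Your two results therefore share an explanation that need not involve the ligase. Equal expression of the complete receptor does not guarantee equal occupancy, either. For now, write "Activity requires an intact motif and is blocked by a motif-binding receptor fragment."

To earn your original heading, knock out the receptor and any redundant paralog. Test wild-type protein and the motif mutant in parental, knockout and receptor add-back cells, dividing each readout by that background's empty-vector value. Dependence is established in those cells if wild-type activity falls to the mutant's level and recovers on add-back. A remaining advantage over the mutant supports a ligase-independent job for the motif.

You can start with independent siRNAs, verifying depletion and failure of a known ligase-dependent process. However, surviving activity could still be running on leftover receptor.

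The evidence behind this advice is narrow and differs between labs, so run the comparison in your own line.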